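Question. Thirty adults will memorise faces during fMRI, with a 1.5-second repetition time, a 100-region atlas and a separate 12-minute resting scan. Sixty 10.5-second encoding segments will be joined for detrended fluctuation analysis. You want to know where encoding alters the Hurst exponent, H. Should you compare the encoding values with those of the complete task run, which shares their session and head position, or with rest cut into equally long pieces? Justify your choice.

Model answer. The first comparison changes two things together: the state being sampled and the way that the record is put together. Whenever a measure depends on the sequence of observations, rebuilding that sequence can shift it without any change in the system. Sharing a session offers no protection against this.

Here the state is encoding, and the rebuilding is the joining of stimulus-locked segments. For task BOLD, the shift is known to be generally upward, from roughly 0.7 intact to 0.9 or 1.0 spliced, which is close to segmented rest. Altered trial rhythm and a shorter fitting range are possible causes, but neither is established. The whole-run comparison would therefore tend to show a widespread increase, wrongly attributed to encoding faces.

Choose the cut resting scan, because a spliced exponent is interpretable against similarly processed data. Divide rest into seven-volume pieces, shuffle them and join sixty, so that both series have 420 points. Use quadratic detrending, and fit both over the same small scales, choosing a range where both log-log plots are straight. Shuffling doesn't preserve the task's order and gaps, so cutting rest with the actual task timing is a sensible further control. Expect the brain-wide averages to be similar, and test encoding against segmented rest within each of the 100 regions, where large differences can survive.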